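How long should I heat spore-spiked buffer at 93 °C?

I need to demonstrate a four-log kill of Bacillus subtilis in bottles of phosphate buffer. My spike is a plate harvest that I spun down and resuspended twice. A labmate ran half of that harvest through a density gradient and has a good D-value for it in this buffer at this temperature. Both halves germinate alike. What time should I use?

Most people would start by multiplying your labmate's D-value by four. That will probably leave too many survivors, because spores given only a light wash resist wet heat better than gradient-purified ones. Plate growth widens the gap. Equal germination offers no reassurance, and neither would equal core water or calcium dipicolinate.

What you need is a curve for your own half. Put it in the buffer at the intended density, heat at 93 °C, and withdraw samples for colony counts. Divide each count by the starting count and find when that fraction reaches one in ten thousand. A D-value is only a valid shortcut if the log plot stays straight all the way there.

Do this for a second harvest too. Take the slower result, allow extra for bottle warm-up and batch differences, and test the coldest bottle with enough of your spike to show four logs. Repeat if you change the washing.

The cause is unproven and replication is limited. To check the gap yourself, heat both halves together with matched counts, storage and preheating.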